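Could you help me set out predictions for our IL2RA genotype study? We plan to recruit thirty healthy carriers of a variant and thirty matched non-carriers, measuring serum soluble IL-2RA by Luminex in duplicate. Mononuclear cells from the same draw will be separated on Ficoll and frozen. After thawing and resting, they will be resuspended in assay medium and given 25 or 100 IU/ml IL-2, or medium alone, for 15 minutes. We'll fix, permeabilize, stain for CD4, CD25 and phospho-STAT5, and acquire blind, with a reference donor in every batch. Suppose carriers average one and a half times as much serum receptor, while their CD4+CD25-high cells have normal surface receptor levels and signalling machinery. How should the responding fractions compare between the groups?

The link to consider is whether soluble receptor could capture your IL-2 before the cells see it. Ficoll separation, washing, thawing and resuspension remove essentially all the donor's serum, so the 1.5-fold difference doesn't travel into the assay.

Carriers' cells might shed more receptor during stimulation, but the amounts are too small. Your doses are roughly 100 and 400 pM IL-2, while the isolated alpha chain binds weakly, with a dissociation constant around 10 nM. Capturing even a tenth of the IL-2 would take about 1 nM soluble receptor. Serum itself holds only tens of picomolar, enough to bind under 1%, and fifteen minutes of shedding into fresh medium should supply less still. The complete receptor on the cells also binds IL-2 roughly a thousand times more tightly.

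With surface receptor and signalling machinery normal, you should predict essentially the same phospho-STAT5-positive fraction of CD4+CD25-high cells in carriers and non-carriers at both doses. Both groups should be low in medium alone and respond strongly to IL-2, with 100 IU/ml giving a similar or somewhat higher fraction as the response plateaus. Higher serum receptor alone gives you no reason to expect a deficit in these washed cells.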